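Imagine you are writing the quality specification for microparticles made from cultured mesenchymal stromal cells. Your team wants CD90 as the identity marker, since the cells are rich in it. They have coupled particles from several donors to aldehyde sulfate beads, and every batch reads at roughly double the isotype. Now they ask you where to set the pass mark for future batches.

Before choosing a number, ask whether the wrong particles would pass. They might, because an antibody can cling to microparticles that lack its target, and the isotype need not cling equally. Agreement between donors won't rescue you, since background repeats too. Nor will bright parent cells.

So take several cell types confirmed to lack CD90, and prepare their particles exactly like your product, in serum-free medium. Stain equal amounts with the same clone, fluorochrome and concentration. Subtract the negative particles' fluorescence from your product's. That difference must consistently exceed the variation among negative preparations before it can support any pass mark. Run CD41 on platelet particles to show that the procedure works.

Also put the antibody on blocked beads without particles, because laboratories disagree about whether blocking protects latex. If background remains, try staining and washing before coupling. Neither order is proven better, and both need the negative particles.

And if product and negatives shift alike? Report no specific staining detected. CD90 might still be there, but this assay cannot certify your batches.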